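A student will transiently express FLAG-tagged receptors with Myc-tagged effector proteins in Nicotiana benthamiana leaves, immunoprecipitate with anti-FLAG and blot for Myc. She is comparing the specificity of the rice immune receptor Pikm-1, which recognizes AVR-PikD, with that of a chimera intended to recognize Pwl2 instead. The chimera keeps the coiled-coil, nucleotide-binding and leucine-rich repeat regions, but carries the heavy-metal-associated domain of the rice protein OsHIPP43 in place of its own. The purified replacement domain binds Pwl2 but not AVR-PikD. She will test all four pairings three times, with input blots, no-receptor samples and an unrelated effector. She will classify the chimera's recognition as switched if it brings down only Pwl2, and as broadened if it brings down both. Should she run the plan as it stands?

A Myc band in the FLAG precipitate shows that an effector stayed associated with the receptor through extraction and washing. The proposed classification concerns recognition, which means that the effector activates the receptor. The plan works only if the first reliably reports the second.

Several misleading results are already covered. Inputs reveal failed expression, no-receptor samples reveal binding to beads, and the unrelated effector reveals general stickiness.

Suppose, however, that the chimera brings down AVR-PikD. The purified replacement domain does not bind this effector, but the chimera retains three regions of its natural receptor. Contact with those regions, or bridging by a plant protein, could retain AVR-PikD without activating anything. Such a band could pass every control three times, and a switched receptor would be classified as broadened.

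The opposite error is also possible, since an interaction sufficient to trigger signalling in the cell might dissociate during washing. Even a clean Pwl2-only result would be ambiguous, because exchanging the domain could preserve binding while leaving the receptor unable to signal, or active without any effector. None of these outcomes is established, but no stated fact excludes them, and each changes the classification.

Distinguishing them requires a response. Pikm-1 signals through its helper, Pikm-2, and activation of the pair can be scored as cell death in the same leaf system.

She should therefore not run the plan as it stands. She should add a cell-death assay of the four pairings with the helper, including each receptor with helper but no effector to detect autoactivity. Provided that background is quiet and Pikm-1 responds to AVR-PikD, recognition is switched if the chimera responds only to Pwl2 and broadened if it responds to both. The immunoprecipitations should be reported as evidence of association.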